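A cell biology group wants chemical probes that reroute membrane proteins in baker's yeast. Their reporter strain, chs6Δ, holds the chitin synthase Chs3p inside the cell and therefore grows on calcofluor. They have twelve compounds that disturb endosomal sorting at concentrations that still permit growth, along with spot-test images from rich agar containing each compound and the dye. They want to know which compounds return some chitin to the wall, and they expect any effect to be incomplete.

Growth fails when dye injury exceeds what a cell tolerates. Injury rises with both chitin and dose, while disturbed trafficking can lower tolerance independently.

It follows that a small chitin gain may stay below threshold on YPD at 50 µg/mL. Raising the dose to 100 µg/mL can push both restored cells and merely fragile cells over it, so sensitivity becomes ambiguous.

The remaining lever is chitin itself, which cells reportedly make more of on synthetic complete medium. Therefore, use that medium and keep calcofluor near 50 µg/mL. The dye precipitates there unless buffered, so first add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled, molten agar medium.

Spot tenfold dilutions with compound, dye, both and neither, and score after two and three days at 30°C. Support is thin and comes from mutants, so pilot the lowest dose that separates weakly restored chs6Δ apl6Δ from chs6Δ while sparing unrestored chs6Δ apl1Δ. Because tolerance can still vary, accept a compound only if measured chitin exceeds that of solvent-treated cells.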